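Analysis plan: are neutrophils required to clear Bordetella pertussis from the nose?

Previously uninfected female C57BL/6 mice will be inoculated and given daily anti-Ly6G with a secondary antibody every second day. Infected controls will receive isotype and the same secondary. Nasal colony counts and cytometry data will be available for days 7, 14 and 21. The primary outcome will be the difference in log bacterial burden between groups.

Bacterial burden will be interpreted only after depletion has been assessed for each neutrophil subset. In this model, treatment holds down nasal Siglec-F+ neutrophils more consistently than Siglec-F− neutrophils. Unchanged clearance alongside a lower total could therefore lead us to dismiss cells that were still present. Because results are mixed across laboratories, we will verify the pattern in our own cohort.

1. Before starting, we will record a required depletion threshold for each subset.

2. Mice will receive 1.5 µg PE-conjugated anti-CD45 in 200 µl PBS intravenously 10 minutes before euthanasia, allowing circulating cells to be excluded.

3. Surface staining will include Siglec-F outside the dump channel. Ly6G will be stained after fixation and permeabilisation, since the injected antibody hides the surface epitope.

4. CD11b+ Ly6G+ cells without the intravenous label will be split by Siglec-F and reported as percentages and absolute counts.

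5. For every subset and harvest, we will calculate 100 × (1 − mean treated count / mean time-matched control count), with a confidence interval.

The reason for the unequal response is unresolved. Treatment could interfere with Siglec-F+ recruitment. Alternatively, it could remove both subsets equally, with marrow replenishing only the Siglec-F− pool. Our measurements will show whether depletion is adequate without explaining why, and the same analysis applies under either account. The extra stain will not itself improve depletion.

An interval that spans its threshold will be reported as inconclusive. If both subsets fall short, we will troubleshoot before interpreting colony counts. If one falls short, unchanged clearance will not exclude its role, and delayed clearance will not be credited solely to the other. We will read the burden comparison as a test of nasal neutrophil depletion only when both intervals exceed their thresholds at every harvest.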